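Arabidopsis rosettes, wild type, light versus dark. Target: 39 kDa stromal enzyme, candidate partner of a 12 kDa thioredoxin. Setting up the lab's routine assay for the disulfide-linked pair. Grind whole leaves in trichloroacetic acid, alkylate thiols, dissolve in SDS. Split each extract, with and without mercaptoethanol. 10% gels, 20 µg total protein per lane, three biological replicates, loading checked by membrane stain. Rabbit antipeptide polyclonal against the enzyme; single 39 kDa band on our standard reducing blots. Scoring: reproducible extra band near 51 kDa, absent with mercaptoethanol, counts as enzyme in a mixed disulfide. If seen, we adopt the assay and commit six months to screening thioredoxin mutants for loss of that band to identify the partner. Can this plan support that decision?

The first worry with a mixed disulfide is that it forms during extraction, but grinding in acid and then alkylating deals with that. A thioredoxin intermediate may also be too short-lived to detect, and Rubisco's large subunit, near 53 kDa, could mask it at your loading. Those problems would cost you a positive result, but would not launch a mistaken screen.

What matters more is what a positive would mean. Your antibody gives a single band on reducing blots, whereas the band you will score exists only without reduction, where you describe no test of specificity. An unrelated protein could bind the antibody only while its disulfides are intact. A cross-reacting small protein could also sit in a 51 kDa complex and, once reduced, run with the dye front of a 10% gel. Either would be reproducible and vanish with mercaptoethanol. Even a light-dark difference would not settle it, since many chloroplast proteins change redox state with light.

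Suppose the band does contain your enzyme. An apparent gain of 12 kDa still does not identify a thioredoxin, because other small proteins could add that mass and disulfide-linked species migrate irregularly. Chloroplasts also contain several thioredoxins of similar size and overlapping function, so the band could persist in every single mutant. Conversely, a mutant could lose it through an indirect change in stromal redox state. The screen would therefore be unlikely to expose a misassigned band.

So the plan cannot yet support the six-month commitment. Run the blots, but include an enzyme knockout, or a strong knockdown if the null is lethal, in the non-reducing lanes. If the band depends on the enzyme, immunoprecipitate it from alkylated extract and analyse it by mass spectrometry alongside the same mutant control. Commit to thioredoxin mutants only if a thioredoxin turns up specifically in that band.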